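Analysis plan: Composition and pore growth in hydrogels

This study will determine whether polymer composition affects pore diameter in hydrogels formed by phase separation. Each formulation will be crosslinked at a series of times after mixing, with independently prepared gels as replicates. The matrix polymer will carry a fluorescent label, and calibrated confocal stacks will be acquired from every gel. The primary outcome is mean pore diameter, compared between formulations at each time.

Conventionally, pores are sized by their distance to the nearest matrix voxel, but this underestimates any pore that has engulfed matrix droplets while coarsening. The error can reach about half, persists under accurate segmentation, and can imitate a composition effect when confined to one formulation.

We will therefore screen all stacks for inclusions. After attenuation correction and segmentation, matrix components will be labelled in 3D, with those at the boundary reviewed visually. Confirmed islands will be recoded as pore in a separate mask, and their volume fraction recorded. Phase fractions will come from the unedited mask. Volume-weighted mean local thickness will be reported for both masks, with the recoded version as primary.

As recoding lacks established validation, it will be checked against manual wall-to-wall measurements in gels with and without inclusions. Manual values, identified as such, will be substituted where droplets are inseparable from walls. Should pores exceed the stack depth, we will reimage or use in-plane widths throughout. Differences abolished by recoding will be attributed to inclusions.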